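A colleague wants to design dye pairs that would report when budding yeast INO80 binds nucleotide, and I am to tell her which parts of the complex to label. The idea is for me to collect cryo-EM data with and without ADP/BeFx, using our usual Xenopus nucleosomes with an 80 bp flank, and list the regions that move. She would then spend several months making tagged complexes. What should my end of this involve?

Her choice of sites will rest on my maps, and with frog nucleosomes I'd be telling her that nothing moves. That structure looks the same after adding ADP/BeFx. On yeast nucleosomes, the analog closes the ATPase lobes and most particles lose Arp8 module density, possibly because yeast histones favor an activated state in which the module is mobile.

So I'll change the substrate before freezing anything. I'll make octamer with yeast H2A, H2B and H3, keeping our Xenopus H4, and assemble it on the same DNA. Both datasets will come from that batch, with nucleotide as the only difference.

During classification, I mustn't treat missing Arp8 density as a sign of junk. I'll keep every good particle and calculate the fraction without that density in each condition. Then I'll align the maps on the nucleosome and compare the lobes.

I'll use those maps to propose one pair across the ATPase lobes and another between the Arp8 module and the core, and send her the same yeast-histone nucleosomes for testing them.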